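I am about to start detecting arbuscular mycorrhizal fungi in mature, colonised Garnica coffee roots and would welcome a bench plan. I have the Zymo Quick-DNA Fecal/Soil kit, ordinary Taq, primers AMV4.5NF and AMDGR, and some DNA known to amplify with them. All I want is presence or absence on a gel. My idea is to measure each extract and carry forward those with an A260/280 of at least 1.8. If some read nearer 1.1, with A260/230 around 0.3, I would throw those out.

Test each low-ratio extract in PCR before you throw it out. With this kit, mature, colonised Garnica roots give the expected band at the very readings you describe, so your cutoff would cost you usable DNA. Perhaps the contaminants inhibit little once diluted, but the plan does not depend on that guess.

1. Put 250 mg of ground root through the kit, including its inhibitor-removal filter. Extracts with good ratios can go directly to PCR.

2. Set up 25 µL Taq reactions with 1 µM of each primer and 2 µL of template. Extract adjusted to 20 ng/µL by absorbance is one workable input. Use 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

3. For any extract you would have rejected, try four strengths: undiluted, 1:10, 1:50 and 1:250. Make two reactions at each strength, and spike one with a fixed amount of your known DNA. The spiked tube helps distinguish a blocked reaction from a lack of target.

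4. Add a tube with only the spike as template, which must give a band, and a tube with no template, which must give none. Repeat the run if either misbehaves.

5. Look first at the unspiked lanes. A band near 300 bp means you keep the extract and use that dilution. Sequence one such band to confirm its identity.

6. If those lanes are all empty and the extract weakens or abolishes the spike's band, clean it up or extract again. Dilute further first only when the spike is still suppressed at 1:250.

7. If only spiked lanes amplify, and even undiluted extract leaves the spike unaffected, target is scarce or absent. Check those roots for colonisation and re-extract.

Record the ratios in your notebook, and carry forward every extract that amplifies without the spike.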